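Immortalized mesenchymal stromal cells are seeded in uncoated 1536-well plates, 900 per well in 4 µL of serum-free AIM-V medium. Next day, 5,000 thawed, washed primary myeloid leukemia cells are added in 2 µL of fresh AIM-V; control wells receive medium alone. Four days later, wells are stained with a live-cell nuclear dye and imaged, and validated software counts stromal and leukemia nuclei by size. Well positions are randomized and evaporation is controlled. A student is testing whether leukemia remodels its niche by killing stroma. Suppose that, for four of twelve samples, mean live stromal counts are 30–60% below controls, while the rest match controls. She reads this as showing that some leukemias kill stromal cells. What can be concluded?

I start with 900 stromal cells and end with a count of live nuclei four days after the leukemia arrives. I need to work out how a stromal cell could be missing from that count.

Position and evaporation are covered, and controls get the same fresh medium. Washing makes carryover of freezing medium an unlikely explanation. Confusion between the two kinds of nuclei is addressed by the validated software. I'll take the deficit as real, assuming it holds across replicate wells.

A missing cell could have died, but it could also never have been born. These cells are immortalized, and I have no starting count to tell me whether controls grew. A deficit of 30–60% amounts to only about 0.5 to 1.3 lost doublings. Serum-free medium may slow growth, but I can't assume it stops it. Adding 5,000 cells to a final 6 µL gives roughly 800,000 per mL without feeding, so metabolically active samples could restrain the stroma just by using up the medium.

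Could a cell be alive and still go uncounted? The plates are uncoated and there is no serum to supply attachment proteins, so the stroma depends largely on whatever matrix it lays down itself. That hold may be tenuous. Leukemia samples that release proteases or otherwise disturb adhesion could make stromal cells round up, clump or lift off. They would then lie outside the focal plane or in aggregates where nuclei can't be separated, and any liquid removal would lose them. Accurate sizing of visible nuclei wouldn't recover those cells, and medium-only controls wouldn't experience the effect. Detached cells might die later, but that would be a consequence of this culture surface and weak evidence about a niche.

The eight unaffected samples don't settle it, since samples can differ in protease output and metabolism as easily as in toxicity. Nothing in the readout records a death.

I conclude that four samples reduce the number of countable live stromal cells under these conditions, and that killing has not been shown. Before claiming it, I would follow labelled stroma by time-lapse with a death dye from the moment of leukemia addition, on both uncoated and fibronectin-coated wells, to see whether cells die in place, detach alive or simply divide less.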